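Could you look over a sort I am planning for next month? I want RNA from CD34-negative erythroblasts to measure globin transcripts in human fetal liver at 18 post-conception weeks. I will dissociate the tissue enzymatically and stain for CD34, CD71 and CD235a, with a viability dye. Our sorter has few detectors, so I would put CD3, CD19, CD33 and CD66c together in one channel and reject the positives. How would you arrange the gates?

Most people would start with a pooled dump channel and then gate on the erythroid markers, and that is right for your sort. CD33 and CD66c become a problem when someone wants the CD34+ cells from second-trimester fetal liver. Many of those cells carry the two markers, so the dump takes out much of that compartment, possibly with stem cells among the losses. You are collecting CD34-negative erythroblasts, and would be rejecting those CD34+ cells anyway.

Block Fc receptors and titrate the antibodies, taking particular care with CD235a because too much can clump erythroid cells. Set the dump boundary with a fluorescence-minus-one control made from the same liver suspension. Gate singlets, then live cells, then dump-negative CD34-negative cells, and collect the CD71-high CD235a+ population.

Rerun a little of the sorted material to check purity, and look at a stained cytospin to confirm that you have nucleated erythroid cells. Keep the rest cold and lyse it promptly for RNA. Go ahead with all four antibodies in the one channel.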